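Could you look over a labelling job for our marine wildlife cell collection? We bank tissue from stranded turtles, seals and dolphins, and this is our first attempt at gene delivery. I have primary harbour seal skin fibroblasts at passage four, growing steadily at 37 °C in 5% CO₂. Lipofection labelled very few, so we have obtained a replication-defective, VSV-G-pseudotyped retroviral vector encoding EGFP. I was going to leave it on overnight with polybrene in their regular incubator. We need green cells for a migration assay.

Your regular incubator is the right place. Infection needs its own temperature when cells are grown cool, as turtle fibroblasts are at around 26 °C, because mammalian retroviral vectors perform badly there. Your seal cells already live at 37 °C, so one setting serves both cells and vector.

Use the standard procedure at biosafety level 2. Seed a six-well plate to be about 40% confluent on the day. Mix filtered supernatant with an equal volume of complete medium, add polybrene to 4–8 µg/mL, and apply 2 mL per well. Keep one well untreated and give another polybrene alone, since primary cells can be sensitive to it. After about sixteen hours, replace the mixture with 2 mL of fresh medium.

Measure fluorescence around day three and once more a few days later. If too few cells are green, check the vector titre and try a range of doses. If the polybrene control looks unhealthy, lower the concentration. Then sort the positives and make sure they look and grow like the originals before measuring migration.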